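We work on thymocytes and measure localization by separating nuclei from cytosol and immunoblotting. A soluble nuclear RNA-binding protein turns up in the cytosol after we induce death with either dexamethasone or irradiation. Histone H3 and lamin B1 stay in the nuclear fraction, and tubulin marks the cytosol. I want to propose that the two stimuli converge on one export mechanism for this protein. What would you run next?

Both of your nuclear markers are anchored in large structures, so they can stay put while soluble proteins escape. Reprobe every treatment and time point for a soluble nuclear paralog of similar size. Calculate each protein's cytosolic share, correcting for the proportion of each fraction loaded, and compare with untreated samples. Also image both before cells rupture, since dying nuclei can break during preparation. Claim selectivity only where your protein moves and the paralog stays. Judge dexamethasone and irradiation independently, because one may release your protein selectively while the other releases both.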